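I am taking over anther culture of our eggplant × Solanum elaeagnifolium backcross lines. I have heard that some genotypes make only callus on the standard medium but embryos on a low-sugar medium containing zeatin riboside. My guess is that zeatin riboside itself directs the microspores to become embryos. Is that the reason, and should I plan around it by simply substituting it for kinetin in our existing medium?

I can plan around the switch, which does occur in these lines, but I cannot credit it to zeatin riboside. That medium also omits 2,4-D and drops sucrose from 120 to 15 g/L, and either change might be responsible. Swapping one cytokinin would stake the season on my guess.

So I need the entire formulation: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. I also need anthers full of vacuolate microspores, which means 5.5–6 mm here.

What do I gain? Embryos come in about a month and seedlings in six weeks, while callus needs around two months just to appear. I won't promise more doubled haploids in the end, as that remains an open question.

I'll divide anthers from each bud between the two media, handle them identically, and log embryos apart from callus at one and two months. Flow cytometry and loss of donor heterozygosity will confirm origin. For callus-only lines, the full recipe is my default, and I'll scale it up wherever it delivers more microspore-derived embryos.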